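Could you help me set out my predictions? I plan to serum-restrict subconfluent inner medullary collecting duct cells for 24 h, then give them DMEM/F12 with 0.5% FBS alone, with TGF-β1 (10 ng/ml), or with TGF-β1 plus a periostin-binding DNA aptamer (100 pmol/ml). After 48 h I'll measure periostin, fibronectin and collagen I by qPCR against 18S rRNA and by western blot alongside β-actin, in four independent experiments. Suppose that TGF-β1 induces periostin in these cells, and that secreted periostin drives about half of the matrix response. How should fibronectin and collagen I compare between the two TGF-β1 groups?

I'll start with periostin, which is secreted and then stays in the medium or lodges in the matrix. The aptamer is at 100 nM, while even a generous 1 µg/ml of periostin would be roughly 11 nM. Could the aptamer disappear over 48 h? Nucleases and uptake will remove some, especially if its ends are unprotected, but serum is only 0.5%, and roughly 90% or more would have to go before the excess vanished. I'd expect somewhat incomplete blockade at worst.

Could it instead lower matrix production by harming the cells? That would require substantial injury, which is unlikely from 100 nM DNA without a transfection reagent. Modest cell loss would also largely cancel on normalising to 18S and β-actin.

Next I follow fibronectin and collagen I. Their mRNAs stay in the cells, but some protein leaves with the medium or remains as insoluble matrix. A lysate blot therefore sees only part of the output. To hide the effect, the aptamer would have to increase the recovered fraction enough to offset reduced synthesis, and I see little reason for that.

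So I'd predict lower fibronectin and collagen I with TGF-β1 plus aptamer than with TGF-β1 alone, with both still above the untreated control. Effective blockade should remove up to about half of the induced increase, so a fivefold induction would fall to roughly threefold. The blots should follow the same order, though less exactly. Periostin itself may remain elevated, since the aptamer blocks its action without directly stopping its synthesis.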